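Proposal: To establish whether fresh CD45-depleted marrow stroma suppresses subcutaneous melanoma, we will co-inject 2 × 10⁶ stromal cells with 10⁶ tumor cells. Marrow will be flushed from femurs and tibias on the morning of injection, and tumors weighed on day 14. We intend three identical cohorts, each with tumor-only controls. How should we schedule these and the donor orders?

Review: This schedule commits every repeat to one high dose before that dose is known to work. Biological responses sometimes weaken with increasing input, and replication cannot reveal this when the input never changes. Your three cohorts could agree perfectly on no effect, use a great many donors, and still miss real suppression.

Such stroma can inhibit growth clearly at one cell per ten tumor cells, with little effect at equal numbers and none at your two to one. There is no proven explanation, and experience elsewhere is mixed, so make the first cohort a check. Give 10⁶ tumor cells with 0, 10⁵, 10⁶ or 2 × 10⁶ stromal cells, about twelve mice each, naming 10⁵ as the primary comparison. Order donors for independent confirmation only after weighing those tumors. If 10⁵ wins, each treated mouse will need a twentieth of the cells you budgeted.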